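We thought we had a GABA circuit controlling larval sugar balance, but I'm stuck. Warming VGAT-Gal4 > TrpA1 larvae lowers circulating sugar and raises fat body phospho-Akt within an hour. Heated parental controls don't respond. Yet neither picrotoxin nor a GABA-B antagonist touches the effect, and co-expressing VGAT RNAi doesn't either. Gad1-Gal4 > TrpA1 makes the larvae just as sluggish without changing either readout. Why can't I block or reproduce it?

The effect probably isn't GABAergic. In larvae, the commonly used VGAT-Gal4 also labels the insulin-producing cells (IPCs), whereas Gad1-Gal4 doesn't, and both only partly match GABA staining. Activating IPCs directly would lower sugar and raise phospho-Akt regardless of GABA blockade. The drugs or RNAi could each have failed, but Gad1 points the same way and also argues against sluggishness as the cause.

First, confirm this in your lines: cross both drivers to nuclear GFP and stain larval brains for Dilp2, looking at the gut and ring gland for GFP too. If only VGAT labels the IPCs, repeat the warming with Ilp2-LexA driving LexAop-Gal80 in those cells. Confirm that their GFP disappears, since incomplete suppression could leave a response. Losing the metabolic response while keeping the sluggishness would settle it. Include Ilp2-Gal4 driving TrpA1 as a positive control.

If the IPCs are unlabelled, or the response survives their complete subtraction, the next candidate is an upstream neuron that Gad1-Gal4 misses, either non-GABAergic or releasing a peptide alongside GABA. Try a VGAT T2A knock-in, checking it for IPC expression too: a response favours a co-transmitter, while none suggests ectopic expression. Then use tsh-Gal80 and ChAT-Gal80 to subtract nerve cord and cholinergic cells. Gut endocrine cells are less likely, but worth pursuing if they show GFP.

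I'd pause the pharmacology and fix some brains after the hour of warming. A drop in Dilp2 staining in the IPCs would support insulin release, giving you a lead whichever cells trigger it.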